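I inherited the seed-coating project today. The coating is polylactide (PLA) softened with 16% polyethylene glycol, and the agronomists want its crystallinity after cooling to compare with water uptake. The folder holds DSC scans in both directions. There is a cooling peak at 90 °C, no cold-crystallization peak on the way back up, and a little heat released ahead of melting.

That much glycol catches my eye, because it permits α crystals even at 90 °C. The late exotherm may merely reflect α′ acquired gradually during reheating. Neither feature justifies dividing by α′'s 79 J/g instead of α's 103, which would read nearly a third high.

I'll assign cooling to α and only reheating gains to α′. My answer is the maximum of cumulative cooling enthalpy per gram of PLA over (45.7 + 0.74T − 0.0011T²), with T in °C. That assignment is inferred, so I'll request diffraction on cooled coating.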